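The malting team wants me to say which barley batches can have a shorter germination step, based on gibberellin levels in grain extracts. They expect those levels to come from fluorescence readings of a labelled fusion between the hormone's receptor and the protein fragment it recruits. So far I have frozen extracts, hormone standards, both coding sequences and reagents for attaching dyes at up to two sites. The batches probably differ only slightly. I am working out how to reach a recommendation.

First I will count tryptophans and place the richer domain directly behind a single N-terminal dye, because quenching requires contact. Every batch decision depends on how much of that quenching gibberellin relieves. Using my second site in the linker might darken the probe, as in antibody sensors, but if the dyes stay together after binding, the response could shrink and small batch differences would disappear into noise. This layout is only a starting point from another pair, so I will test both orders against standards, and check extracts with added hormone, before comparing batches.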